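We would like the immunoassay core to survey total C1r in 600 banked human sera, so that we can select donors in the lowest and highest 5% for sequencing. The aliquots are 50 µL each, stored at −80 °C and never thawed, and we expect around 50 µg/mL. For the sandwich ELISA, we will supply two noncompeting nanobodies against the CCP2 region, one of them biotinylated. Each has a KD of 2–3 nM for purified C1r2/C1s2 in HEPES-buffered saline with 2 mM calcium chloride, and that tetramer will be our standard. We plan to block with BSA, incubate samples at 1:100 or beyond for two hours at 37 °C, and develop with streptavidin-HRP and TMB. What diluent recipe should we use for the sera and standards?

The natural choice is your calcium-containing binding buffer plus BSA and Tween. However, your affinities and standard describe free tetramer, whereas most serum C1r is assembled with C1q in calcium-dependent C1. C1q could restrict access to CCP2, and dilution may release the tetramer only partly. Your extreme donors might then reflect differences in complex assembly as well as C1r concentration.

EDTA dismantles both C1 and the standard, releasing the same C1r dimer. Could it also destroy the epitopes? That is unlikely, because the calcium sites lie in the CUB and EGF domains, not CCP2. High salt with calcium could release intact tetramer instead, but risks weakening nanobody binding.

Without calcium, C1r can autoactivate at 37 °C and acquire C1 inhibitor from serum. Cleavage leaves CCP2 intact, though, and the inhibitor attaches to the protease domain, so obstruction is a smaller risk. C1q binding to the capture reagent is little concern because nanobodies lack Fc. EDTA will be washed away before HRP is added, and your unthawed aliquots give no reason to add protease inhibitors.

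I would use 20 mM HEPES, 150 mM NaCl, 10 mM EDTA, 1% BSA and 0.05% Tween-20, adjusted to pH 7.4, with no added calcium, for both sera and standards. Let the initial dilutions stand for 30 minutes at room temperature to dissociate, then dilute further in the same buffer. At 1:100, you would have 50 µg/mL ÷ 100 = 500 ng/mL, probably above the working range, so start near 1:5,000 (50,000 ng/mL ÷ 5,000 = 10 ng/mL).

I expect this to rank donors by total C1r and am fairly confident, although masking by C1q is an inference and binding in EDTA is untested. Before running all 600, confirm that the standard retains a good signal in EDTA compared with calcium, and that a few sera dilute in parallel with it in the EDTA diluent.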